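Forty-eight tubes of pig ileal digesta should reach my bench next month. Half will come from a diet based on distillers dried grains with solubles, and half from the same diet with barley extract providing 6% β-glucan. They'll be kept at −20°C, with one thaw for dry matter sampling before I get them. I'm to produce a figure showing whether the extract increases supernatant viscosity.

My thaw will be their second, and nothing in the schedule involves heat. Under those conditions, extract supernatant sits at or just above the control. After heating, it is several to nearly a hundred times the heated control, and distillers grains give a much larger gap than rapeseed meal does. A figure built on the first reading alone would miss all of that.

So 48 tubes means 96 readings. Each gets 10 minutes at 12,000 × g, and I'll read the supernatant at 20°C and 129 s⁻¹. Next it gets 10 minutes at 80°C, cooling and a repeat reading. I mustn't save time by skipping the controls, as their viscosity approximately doubles and I'd be crediting that rise to the supplement.

The caption should say barley extract, since β-glucan makes up only about a quarter of it. I'll avoid the word "restored," because it's unproven that the fresh digesta was ever that thick. I'll draw two panels, one comparing the diets before heating and one comparing them after.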